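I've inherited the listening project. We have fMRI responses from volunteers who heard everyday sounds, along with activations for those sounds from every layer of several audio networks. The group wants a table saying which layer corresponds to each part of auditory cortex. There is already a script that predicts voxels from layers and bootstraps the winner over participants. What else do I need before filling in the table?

I need to pick the layers twice, using cross-validated ridge regression and representational similarity analysis (RSA), which compares stimulus dissimilarities. Regression can discount features the brain lacks, whereas RSA penalizes them. A winner could therefore survive every bootstrap and still change with the metric.

I'll correlate the two metrics' relative layer depths across network-region pairs, then correlate each metric with itself across participant halves. If each agrees with itself far better than with the other, more volunteers probably won't help. I'll claim only what both support, even if that is just the regions' order.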